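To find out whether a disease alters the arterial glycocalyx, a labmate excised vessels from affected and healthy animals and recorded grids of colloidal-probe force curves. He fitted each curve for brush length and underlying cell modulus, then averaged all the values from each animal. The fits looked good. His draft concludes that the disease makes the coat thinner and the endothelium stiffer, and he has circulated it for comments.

Both conclusions could arise from lost coverage alone. Excised arteries include uncoated spots, whose curves fit convincingly but yield a fictitious short brush and an inflated modulus. Having more such spots shifts both averages.

He should separate the curves first, using two Gaussian components fitted jointly to log deep modulus and log length, and verify that two populations really exist. The revised draft should state what share of each animal's sites falls in the long, soft, covered population, then give length for those sites only. A claim of thinning needs that length to fall.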